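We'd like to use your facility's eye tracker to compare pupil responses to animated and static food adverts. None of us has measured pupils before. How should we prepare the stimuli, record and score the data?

Brightness affects pupils more than interest does, so make each static advert from a frame of its animation and match luminance throughout. Motion itself also changes pupil size, so include animated and static non-food controls of similar contrast. Aim for 25 to 30 five-second trials per condition, shuffled and separated by three seconds of equally bright grey fixation.

Use a chin rest and constant, moderate lighting. Record gaze too, and keep key content central, because looking sideways distorts measured size. Pilot five people to check onset markers and data quality.

Interpolate blinks with 100 ms margins, drop trials missing over 25% of samples, and subtract the 500 ms pre-onset baseline. Average over all five seconds, since conditions can diverge within about half a second, then test within participants whether animation changes the response more for food than for controls. Averages can hide brief responses, so also plot full traces and compare early slopes (roughly 400 to 650 ms, checked in your pilot).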